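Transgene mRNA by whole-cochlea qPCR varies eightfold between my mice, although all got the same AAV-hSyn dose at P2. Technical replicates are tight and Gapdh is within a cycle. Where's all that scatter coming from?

Most likely it comes from the injection. The same volume leaving the pipette at P2 doesn't mean the same dose stays in the cochlea, because leakage, tip placement and escape through the cochlear aqueduct all vary. Tight replicates only clear the qPCR itself. Adding Fast Green, injecting slowly and waiting a minute before withdrawal should help.

Next is dissection. hSyn expression comes mainly from spiral ganglion neurons, which supply a small share of cochlear RNA, so you can lose much of the modiolus without moving Gapdh. Normalising to a neuronal transcript such as Tubb3 or Snap25 corrects for that. A one-cycle Gapdh spread can also contribute up to twofold.

The third candidate is vector DNA, which carries over into RNA preparations and amplifies just like cDNA unless your assay spans an intron. Thorough DNase treatment is the fix.

Start by running no-RT controls and Snap25 on your existing samples. If no-RT wells come within about five cycles of the real ones, clean up the RNA and repeat. If neuronal normalisation collapses the spread, it was sampling. If it survives both checks, plot it by litter and injection order, then count transduced neurons in sections from a few more ears. Patchy labelling or a variable base-to-apex gradient would support delivery, and the posterior canal route is worth trying if leakage persists.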